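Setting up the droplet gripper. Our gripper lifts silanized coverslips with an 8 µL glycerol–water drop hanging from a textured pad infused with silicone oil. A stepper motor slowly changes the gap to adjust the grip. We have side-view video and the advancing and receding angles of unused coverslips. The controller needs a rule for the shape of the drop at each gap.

1. Remeasure the coverslip's angles after contact with the gripper. Oil travels over the drop and can form a pinning ridge instead of lubricating the glass, roughly doubling the dry range.
2. Track radius and angle at both ends, because the pad does nearly all the sliding while the coverslip end changes angle.
3. If that pattern appears, program a nearly fixed coverslip radius and a constant pad angle. Dry advancing and receding plateaus no longer apply.
4. Recheck for other coatings or faster motion, since the evidence covers one slowly cycled system.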